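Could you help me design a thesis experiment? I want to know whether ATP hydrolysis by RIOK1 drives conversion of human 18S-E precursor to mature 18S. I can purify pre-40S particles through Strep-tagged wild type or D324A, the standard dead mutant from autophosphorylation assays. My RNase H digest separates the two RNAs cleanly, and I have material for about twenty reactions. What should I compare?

Most people would fret about distinguishing such similar RNAs, but your digest handles that. I would look harder at treating a single substitution as a zero. Small changes often weaken a function without removing it, and a response that needs very little can carry on. Immunologists meet this when they mutate a peptide-presenting protein to hide it from T cells: some still respond, probably in part because a damaged ligand is enough for such sensitive cells.

Your particles may be equally undemanding, since each is cleaved only once. If the mutant manages one ATP, it could match wild type, and you would dismiss hydrolysis without having removed it.

Cryo-EM suggests that D324A does manage one, because its density on matured subunits fits ADP and a phospho-aspartate. It apparently fails at letting go. Its support of processing therefore can't show that catalysis is dispensable, even alongside a blank phosphate-release assay.

Start from RPS26-depleted cells, so that your particles are still uncleaved, and test adding RPS26 back. Give each version buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour, and calculate mature/(mature + precursor). Expect the analogue to work slightly less well than ATP, which favours binding as the trigger. Rest your claim about hydrolysis on that comparison.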